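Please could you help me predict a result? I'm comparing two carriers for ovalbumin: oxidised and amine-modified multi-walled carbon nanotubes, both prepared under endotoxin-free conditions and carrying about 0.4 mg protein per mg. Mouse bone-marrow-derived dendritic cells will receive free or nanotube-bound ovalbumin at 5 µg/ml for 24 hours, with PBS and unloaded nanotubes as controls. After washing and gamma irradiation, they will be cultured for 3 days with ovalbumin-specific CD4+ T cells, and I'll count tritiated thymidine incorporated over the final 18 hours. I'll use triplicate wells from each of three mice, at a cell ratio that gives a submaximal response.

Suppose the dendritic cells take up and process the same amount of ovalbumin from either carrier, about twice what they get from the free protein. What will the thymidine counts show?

Let's follow the antigen. Equal uptake and processing should give similar peptide display on MHC class II from both carriers, and more than from free ovalbumin. Irradiation stops the dendritic cells dividing, so the counts mainly report T cells, and our submaximal conditions leave room for an increase.

Could the nanotubes also activate the dendritic cells? We are adding roughly 12.5 µg/ml of functionalised, endotoxin-free material. To separate the two carriers, one would have to change costimulation or viability substantially more than the other. That is possible, but nothing here suggests it at this modest dose. Unloaded tubes will reveal antigen-independent proliferation, although adding free ovalbumin to them would be needed to test an adjuvant effect.

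Could black nanotubes quench the scintillation signal? After washing, only a small cell-associated amount reaches the harvest filter, which is unlikely to hide the increase.

So we expect similar counts for the oxidised and amine-modified carriers, both above free ovalbumin, with PBS and unloaded nanotubes near background. The increase need not be twofold, because proliferation is not linear in antigen dose.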